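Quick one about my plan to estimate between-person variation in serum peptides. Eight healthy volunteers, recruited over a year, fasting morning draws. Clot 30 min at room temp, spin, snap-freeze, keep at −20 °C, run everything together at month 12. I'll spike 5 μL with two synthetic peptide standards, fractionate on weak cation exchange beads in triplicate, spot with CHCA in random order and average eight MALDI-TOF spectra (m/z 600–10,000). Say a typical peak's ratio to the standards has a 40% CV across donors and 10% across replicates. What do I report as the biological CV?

You couldn't report a clean biological CV from this design. Subtracting variances gives √(40² − 10²), or about 39%, but that combines differences between people with differences in storage.

Your first sample could spend nearly a year at −20 °C and your last only days. That temperature doesn't reliably preserve serum peptides, because concentrated unfrozen liquid remains in which proteolysis and oxidation continue slowly. Over months, some peaks fall while their fragments rise. Each donor has just one storage time, so this drift is counted as a donor difference. The standards go in after thawing and the triplicates share the same history, so neither reveals it.

Store aliquots at −80 °C or colder from the outset, or draw all eight donors within a few days and run them promptly. If the samples already exist, plot each peak against storage time, though eight points can only reveal a strong trend. In that case, report 39% as between-sample variation including storage effects, which probably overstates the biological CV for unstable peaks.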